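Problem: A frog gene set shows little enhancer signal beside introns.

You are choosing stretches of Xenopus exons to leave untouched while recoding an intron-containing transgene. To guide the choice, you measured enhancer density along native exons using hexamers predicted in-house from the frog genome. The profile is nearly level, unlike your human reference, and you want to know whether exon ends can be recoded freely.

Audit the predictions before recoding. Native lists can contradict their own exons, as the C-rich zebrafish RESCUE-ESE list does.

Look for excess C and scarce A relative to verified enhancers. Next, regress each amino acid's usage on distance from the intron. Residues over-represented in your hexamers, counting all frames, should tend to have negative slopes.

If both checks fail while frog and human slopes agree, repeat the profile with human motifs and shared motifs, vetted identically. Avoid borrowing where slopes differ. Agreement does not establish function, so confirm the transgene's splicing by RT-PCR.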